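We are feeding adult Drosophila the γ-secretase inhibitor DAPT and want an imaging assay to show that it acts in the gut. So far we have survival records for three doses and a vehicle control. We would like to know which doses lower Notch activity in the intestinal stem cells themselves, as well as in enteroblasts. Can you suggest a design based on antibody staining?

Build the assay on E(spl)mβ-lacZ. To see inhibition, you need a detectable starting signal, and this reporter shows the stem cells' low activity as well as the much higher enteroblast level. The familiar Su(H)GBE-lacZ leaves even untreated stem cells at background.

Alongside your doses, run reporter-free flies and reporter flies expressing Notch RNAi through esg-Gal4 with temperature-sensitive Gal80. Transfer all groups from 18°C to 29°C as adults for no more than a week, with equal dosage among reporter carriers. RNAi should eliminate the stem cell signal, showing what strong inhibition looks like.

Label Delta, β-galactosidase and DNA, and use Delta with esg-driven GFP to distinguish the progenitors. Choose settings that resolve vehicle-treated stem cells, including those with no bright neighbour. Add a lower, cross-calibrated exposure if needed for enteroblasts. Subtract the matching reporter-free median from each cell's mean in an eroded three-dimensional mask, and compare whole distributions.

Stable β-galactosidase lags behind inhibition, so pilot several feeding durations. Linearity is unestablished, so do not convert intensities into percentage inhibition.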